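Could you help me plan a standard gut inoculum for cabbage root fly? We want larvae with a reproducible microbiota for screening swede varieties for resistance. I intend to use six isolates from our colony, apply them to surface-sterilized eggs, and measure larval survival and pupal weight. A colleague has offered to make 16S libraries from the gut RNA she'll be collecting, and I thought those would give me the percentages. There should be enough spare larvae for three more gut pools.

Get DNA profiles, and treat them as your default source of percentages. In the closely related onion maggot, isolates mixed to resemble the RNA profile push survival below that of germ-free larvae, while a DNA-like mixture supports normal survival. That advantage isn't established for your fly, and different labs see different patterns between the templates, so use your spare larvae as follows.

1. Extract DNA and RNA from each of the three pools with the same lysis method.
2. Sequence both, subsample to equal depth, and compare the leading and rare taxa.
3. Write a six-strain recipe from each. If they agree, carry only the DNA version forward. Otherwise, prepare both.
4. Culture the isolates individually, set them to a common density based on plate counts of larval-fed swede, and mix by volume.
5. Apply equal total doses, and include natural-community and germ-free groups. The germ-free larvae let you tell harm from a missing benefit.

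Judge by survival and pupal weight, because good hatch can hide a damaging mixture. Screen your varieties with whichever recipe matches the natural group, and change the ratios or strains if none does.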